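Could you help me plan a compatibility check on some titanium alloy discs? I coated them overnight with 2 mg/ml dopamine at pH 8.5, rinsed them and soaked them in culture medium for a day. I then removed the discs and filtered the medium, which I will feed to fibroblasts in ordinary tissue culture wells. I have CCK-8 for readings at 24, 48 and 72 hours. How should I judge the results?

Use the usual extract comparison. Polydopamine can strengthen early attachment yet slow division, leaving fewer, normally active cells over 24–72 hours, but only when cells touch the coating. Reports vary between laboratories, so check that with cell counts if you ever seed the discs directly. Your cells receive only filtered medium, so no adjustment is needed. Subtract matching cell-free blanks, divide by same-day controls fed medium incubated without discs, and include a bare-disc extract. Expect values near 100%, and investigate a reproducible drop as an effect of the extract.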